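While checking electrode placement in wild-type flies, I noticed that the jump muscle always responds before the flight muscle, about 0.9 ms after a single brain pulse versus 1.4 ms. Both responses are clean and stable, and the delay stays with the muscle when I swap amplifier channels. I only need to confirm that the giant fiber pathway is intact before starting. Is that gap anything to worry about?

No, that gap is just what a healthy giant fiber pathway gives, and both latencies are normal. The giant fiber contacts the jump muscle's motor neuron directly, whereas the flight muscle branch passes through the peripherally synapsing interneuron. That extra cholinergic synapse accounts for much of the additional half millisecond.

Clean, stable responses at 0.9 and 1.4 ms show that both branches are intact and your electrodes are in the right muscles, so go ahead. Keep your test pulses comfortably above threshold and note each fly's starting latencies as a baseline for later checks.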